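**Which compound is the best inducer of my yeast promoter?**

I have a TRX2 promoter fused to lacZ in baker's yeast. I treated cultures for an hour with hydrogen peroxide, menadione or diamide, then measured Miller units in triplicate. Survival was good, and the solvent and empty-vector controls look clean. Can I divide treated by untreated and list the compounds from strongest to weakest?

**Best answer:** Oxidants can lower β-galactosidase activity itself, each by a different amount, so your strongest inducer could finish last. None of your controls would show that.

Rank the compounds by TRX2 and lacZ mRNA, using quantitative RT-PCR with a steady reference transcript. Before trusting Miller units, incubate extract from untreated reporter cells with each dose or its solvent for an hour. Also treat a constitutive lacZ strain, measuring both activity and lacZ mRNA. Keep only doses where the extract retains its activity and the strain's activity keeps pace with its mRNA.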